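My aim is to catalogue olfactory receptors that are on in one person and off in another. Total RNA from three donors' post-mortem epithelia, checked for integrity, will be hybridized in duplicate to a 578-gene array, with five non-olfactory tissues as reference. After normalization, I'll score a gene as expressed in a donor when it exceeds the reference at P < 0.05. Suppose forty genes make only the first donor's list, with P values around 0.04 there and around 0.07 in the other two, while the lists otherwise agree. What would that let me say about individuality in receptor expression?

The scoring rule asks whether each donor differs from the reference tissues, whereas the aim is to learn whether donors differ from one another. A significant result in one donor and a nonsignificant result in another does not establish that difference, so the question is how far apart these results really are.

On a rough one-tailed normal approximation, P = 0.04 corresponds to a signal 1.75 standard errors above the reference, and P = 0.07 to about 1.48. The gap is under 0.3 standard errors, while a convincing difference between two independent measurements would need nearly three. The exact figures depend on the test, but with comparable precision across donors the gap is far too small. All three donors show much the same weak evidence of expression. At a cutoff of 0.10 the forty genes would appear on every list, and at 0.01 they would appear on none.

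The fact that all forty favour the same donor might seem to add weight. However, genes measured in one specimen share its neuron content, labelling efficiency and normalization. A slightly richer patch of sensory epithelium, or slightly tighter duplicates, would nudge many borderline genes across the line together. Only a small effect is needed, and intact RNA does not exclude it.

This result would therefore give no evidence of receptors being on in one person and off in another. The three repertoires look alike at this resolution, and the forty genes should be labelled borderline in all donors, although individuality below that resolution remains possible. A catalogue should be built from direct comparisons of donor intensities, adjusted for neuronal markers such as OMP and for multiple testing, requiring a clear signal in one donor and a background-level signal in another. Candidates should then be confirmed by gene-specific quantitative RT-PCR, preferably in separate pieces of epithelium.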